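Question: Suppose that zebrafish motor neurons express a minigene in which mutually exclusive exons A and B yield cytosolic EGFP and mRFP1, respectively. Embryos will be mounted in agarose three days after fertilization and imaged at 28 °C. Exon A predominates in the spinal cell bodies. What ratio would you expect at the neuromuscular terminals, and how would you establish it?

Model answer: The question invites us to predict a distant reading from one taken near the source. A common origin fixes what is produced, but doesn't by itself fix the proportions that accumulate at each destination.

Here splicing happens in the nucleus, and the distant reading is at the synapse. In larval fly motor neurons, comparable reporters favor the dominant exon more strongly in terminals than in somata. The cause is unknown and the evidence comes from one gene, so in fish this is only a suspicion. I would tentatively expect A to remain dominant, by a wider margin. Assuming equality could misstate the terminal ratio.

Diffusible reporters need not give a uniform ratio, so I would measure both compartments, using the original construct and another with the colors reversed. In each compartment, the geometric mean of the two constructs' raw B/A signals gives the calibrated ratio. For each construct I would also calculate D = log2[(B/A in terminals)/(B/A in somata)], with embryos as replicates and a two-sided test. Two negative values would support the prediction, while opposite signs would implicate color. Any later comparison between neuron types should stay within one compartment.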